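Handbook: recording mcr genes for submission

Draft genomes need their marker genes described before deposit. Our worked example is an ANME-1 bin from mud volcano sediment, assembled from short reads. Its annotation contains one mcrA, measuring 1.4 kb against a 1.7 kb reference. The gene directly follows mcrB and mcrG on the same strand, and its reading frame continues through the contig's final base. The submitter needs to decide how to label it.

Calling this a naturally shortened gene would mistake a contig boundary for biology. An extra, truncated ANME-1 copy is a concern when the short mcrA sits apart from mcrBG, typically between integrases. This one occupies the operon position and runs off the contig, so routine handling applies.

1. Align it to the reference to verify that the missing portion is the 3′ end.
2. Mark it as 3′ partial, because the assembly stops before the gene does.
3. Record one observed mcrA in an mcrBGA operon, as the gene order supports.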